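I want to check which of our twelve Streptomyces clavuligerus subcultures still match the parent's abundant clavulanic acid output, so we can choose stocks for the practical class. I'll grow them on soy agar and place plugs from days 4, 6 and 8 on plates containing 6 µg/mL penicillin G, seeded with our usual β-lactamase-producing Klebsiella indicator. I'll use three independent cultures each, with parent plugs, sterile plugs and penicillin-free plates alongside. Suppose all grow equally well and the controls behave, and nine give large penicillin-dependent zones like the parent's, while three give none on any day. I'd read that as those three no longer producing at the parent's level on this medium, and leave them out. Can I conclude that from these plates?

Let's see what could leave a good producer without a zone. The penicillin is there to kill Klebsiella once its β-lactamase is inhibited, so weak penicillin or an overly heavy lawn could hide production. But the parent plugs give large zones under the same conditions, which rules that out. Could the penicillin change what the Streptomyces makes? It only meets the plug after days of growth on soy agar, when any accumulated clavulanic acid is already there to diffuse out.

The plug also carries nutrients and soy components into the lawn. Your sterile plugs show that these don't cause inhibition, and the parent shows that they don't prevent it. Soy agar could certainly influence production, but you've limited your claim to this medium.

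Then there's timing, since clavulanic acid is unstable and one sample could miss the peak. You have days 4, 6 and 8, though, with equal growth and three independent cultures each. A bad plug or a modest delay wouldn't give nine blanks per subculture. One that produces much later, or loses the compound too quickly to accumulate it, isn't matching the parent in any way your class could use.

The organism itself makes other things, too. Cephamycin C could inhibit the indicator directly, but that would show on the penicillin-free plates. It also makes a β-lactamase-inhibitory protein, which could in principle contribute to a penicillin-dependent zone, so the zones aren't a chemical measurement of clavulanic acid. Still, a protein diffuses slowly and is a poor explanation for large zones, and an extra inhibitor can't explain a missing one.

So yes, those results would show that the three no longer produce at the parent's level on this medium, though they might still make amounts below detection. Run it as planned, leave those three out, and take your class stocks from the other nine.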